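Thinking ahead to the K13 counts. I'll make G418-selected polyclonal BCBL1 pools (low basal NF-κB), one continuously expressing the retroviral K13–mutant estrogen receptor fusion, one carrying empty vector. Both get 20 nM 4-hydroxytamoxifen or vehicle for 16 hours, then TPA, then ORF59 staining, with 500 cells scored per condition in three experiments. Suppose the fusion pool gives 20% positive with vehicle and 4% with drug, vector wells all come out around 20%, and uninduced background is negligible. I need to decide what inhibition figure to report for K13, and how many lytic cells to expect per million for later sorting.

I start with what an estrogen receptor switch relies on. It is best established for nuclear proteins, which the unliganded, Hsp90-bound domain keeps away from their targets. K13 acts on the IKK complex in the cytoplasm, so keeping it out of the nucleus would achieve nothing, and control has to come from masking or conformation. A continuously expressed fusion could therefore leak, raising NF-κB in the vehicle cells and making the inhibition look smaller than it is.

To matter, though, that leak would have to lower reactivation without drug. BCBL1 cells have low basal NF-κB, so I'd expect meaningful leak to pull the fusion pool below the vector pool. Both give 20%. I can't exclude slight biochemical activity, but it isn't moving this readout, and I get the same answer with either baseline. The vector pool also stays at 20% with drug, which rules out an appreciable effect of 4-hydroxytamoxifen alone.

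I also wonder whether the counts will carry over to a sorter. ORF59 is a nuclear early lytic protein, so staining it requires fixed, permeabilised cells. That leaves the expected frequency intact, but washing and sorting will reduce recovery, and collecting live cells would need a reporter or surface marker with its own measured frequency.

I'd report that activating K13 reduces the frequency of TPA-induced ORF59-positive cells by 80%, from 20% to 4%, a fivefold drop that needs no correction for background or leak. At the same harvest time, I'd expect about 40,000 ORF59-positive cells per million with K13 activated, and about 200,000 per million in the vehicle and vector conditions, before handling losses.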